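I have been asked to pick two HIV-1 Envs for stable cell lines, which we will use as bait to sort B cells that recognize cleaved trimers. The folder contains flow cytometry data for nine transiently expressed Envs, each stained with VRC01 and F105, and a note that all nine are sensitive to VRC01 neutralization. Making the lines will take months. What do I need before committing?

Ordinarily I would rank by VRC01/F105, but glycan shielding can flatten both signals on abundant, cleaved Env, costing me good bait. Neutralization sensitivity doesn't guarantee staining. I need expression measured away from the CD4 binding site, so I'll restain, adding 2G12, PGT121 and cleavage-dependent PGT151. After subtracting mock, I'll divide PGT151 and F105 individually by whichever of the first two binds, treating cleaved and uncleaved controls identically. High PGT151 with low F105 makes my shortlist, however faint VRC01 looks. Few Envs underpin this reasoning, so I'll blot surface Env before committing.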